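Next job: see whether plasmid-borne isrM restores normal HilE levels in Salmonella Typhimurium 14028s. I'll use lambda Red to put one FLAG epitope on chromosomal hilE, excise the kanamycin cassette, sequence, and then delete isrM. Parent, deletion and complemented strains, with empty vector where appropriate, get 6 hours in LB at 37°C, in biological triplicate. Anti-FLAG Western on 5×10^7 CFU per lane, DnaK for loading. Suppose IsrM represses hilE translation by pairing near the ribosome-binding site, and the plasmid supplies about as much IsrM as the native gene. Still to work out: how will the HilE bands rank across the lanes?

The deletion strain carrying empty vector should give the strongest HilE-FLAG band. The parent and the complemented strain should both be weaker and about equal to each other, with DnaK even across the lanes.

In the parent, IsrM pairs near the hilE ribosome-binding site and reduces translation. Deleting isrM removes that repression, so more HilE accumulates. The plasmid returns IsrM to about its native level, so HilE should fall back to about the parental amount, with no reason to expect marked over-repression. The size of the increase in the deletion depends on how strongly IsrM represses at 6 hours in LB, and the blot will supply that number.

Could the FLAG epitope mislead me by disturbing HilE function? It might alter HilE activity or stability somewhat, but all three strains descend from the same sequenced, tagged parent, so they share any such effect. To change the ranking, the tag would have to interfere with regulation by IsrM itself. Placed at the C terminus, as is usual with this method, its 24 nucleotides lie far from the pairing site at the start of the message. Any effect on invasion or virulence has no bearing on a comparison of protein levels in broth, and loading equal CFU with a DnaK control covers modest differences in growth. The tag is fine for this job.

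I will quantify unsaturated bands, divide HilE-FLAG by DnaK in each lane, and express each value relative to the parent within each of the three biological replicates. The expected pattern is parent at 1, deletion above 1 and complemented strain back near 1, which would show that plasmid-borne isrM restores normal HilE levels.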